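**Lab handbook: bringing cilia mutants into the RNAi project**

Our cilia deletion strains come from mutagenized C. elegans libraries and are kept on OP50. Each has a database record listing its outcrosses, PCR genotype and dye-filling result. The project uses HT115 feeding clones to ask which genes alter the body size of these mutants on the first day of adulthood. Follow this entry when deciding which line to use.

1. Obtain an independent allele, because it is unlikely to share the stock's background mutations.
2. Bleach it, wild type and several outcrossed lines for eggs, since even 1% OP50 carryover can mask defects.
3. Plate on OP50 and pure empty-vector HT115. A background mutation can be inconspicuous on the first and severe on the second without RNAi.
4. Time growth to mid-L4, allowing at least five days, as affected worms may take twice as long.
5. Approve only lines matching the independent allele on HT115. The problem's frequency is unknown, so check every strain.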